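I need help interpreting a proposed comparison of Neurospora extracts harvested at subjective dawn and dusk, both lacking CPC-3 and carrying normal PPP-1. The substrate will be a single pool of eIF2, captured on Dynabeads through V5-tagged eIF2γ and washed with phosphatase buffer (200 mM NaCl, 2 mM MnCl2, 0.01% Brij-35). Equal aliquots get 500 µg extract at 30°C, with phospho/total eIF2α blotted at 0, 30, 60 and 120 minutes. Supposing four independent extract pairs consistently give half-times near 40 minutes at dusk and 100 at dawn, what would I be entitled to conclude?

Your half-times correspond to first-order rates of roughly 0.017 per minute at dusk and 0.007 at dawn, and your sampling brackets both. With CPC-3 absent, differing rephosphorylation by that kinase cannot explain them.

A bead assay like this works most simply with a clean substrate, whereas native eIF2 may bring bound phosphatase with it. However, every aliquot comes from one pool, so that activity would add the same rate to both reactions. It cannot create the difference, and subtracting it would only increase the fold change. Buffer-only beads would measure it, but the direction of your result doesn't depend on that control.

Manganese buffers are also designed around purified phosphatases, where maximal activity is the aim and specificity matters little. In crude extract, manganese can support several phosphatases and alter their regulation. Both extracts meet the same conditions, so a consistent difference still has to originate in the extracts. The buffer limits how literally you can transfer the rates to living cells, but gives no particular reason to expect a false dusk advantage.

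You would be entitled to conclude that, per unit protein under these conditions, dusk extracts dephosphorylate eIF2α about 2.5 times faster than dawn extracts, and that this difference does not require CPC-3. That fits clock regulation of phosphatase activity, with PPP-1 a strong candidate. Assigning it to PPP-1 would need the same comparison with that enzyme impaired or depleted, while establishing a circadian rhythm would need a fuller time course and a clock-deficient strain.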